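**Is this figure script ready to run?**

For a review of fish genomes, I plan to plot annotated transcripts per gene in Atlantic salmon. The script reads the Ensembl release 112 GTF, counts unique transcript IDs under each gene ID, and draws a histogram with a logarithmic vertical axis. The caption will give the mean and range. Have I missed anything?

**Best answer**

The usual slip is counting a transcript once for every exon line, but using unique IDs prevents that.

My concern is that you'll quote the extreme of a machine-built catalogue. If software retains a limited number of records per item, the largest count describes the software, and everything beyond it is folded into that value. This salmon release ends at ten transcripts per gene, probably for such a reason. Your mean may run low, and readers could take your range to mean that salmon genes never make an eleventh isoform.

Present the top value as "at least ten". Print the full frequency table before any filtering, and look at how abruptly it stops and whether genes accumulate there. End the axis at ten, label that bar "10+", and give the percentage of genes in it. Calculate the mean without them, and state in the caption that it covers only genes below an apparently technical ceiling.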